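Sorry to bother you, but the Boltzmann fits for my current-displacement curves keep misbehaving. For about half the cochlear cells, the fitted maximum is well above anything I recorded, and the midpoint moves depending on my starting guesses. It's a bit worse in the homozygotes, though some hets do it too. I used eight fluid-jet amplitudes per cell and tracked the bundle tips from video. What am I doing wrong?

Your curves probably aren't reaching saturation. Without an upper plateau, the maximum, midpoint and slope trade off against each other, so the fit extrapolates and depends on your guesses. Homozygotes may have stiffer bundles or broader curves. Check whether the top two or three currents agree within about 5%. If the bad fits are the cells still climbing, that's your answer.

Next time, use 12 to 15 amplitudes, including three on the plateau and two negative enough to close the channels. Bring the jet to about 5 to 10 µm from the bundle, and repeat a middle amplitude to check for damage. If bundles split first, use a stiff probe for all genotypes.

If saturated cells also misfit, inspect the residuals. A systematic pattern suggests you need a double Boltzmann, since these curves are often asymmetric, but eight points won't constrain one well. Erratic displacements suggest tracking error, so measure during steps lasting several frames.

For existing data, fix the baseline at the channels-closed current, fit in nA and µm to avoid scaling trouble, and keep midpoints only from cells that plateau. For the rest, report the largest current as a lower bound. Give exclusions by genotype and compare current at a displacement all cells reached, since dropping unsaturated cells could bias your result.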